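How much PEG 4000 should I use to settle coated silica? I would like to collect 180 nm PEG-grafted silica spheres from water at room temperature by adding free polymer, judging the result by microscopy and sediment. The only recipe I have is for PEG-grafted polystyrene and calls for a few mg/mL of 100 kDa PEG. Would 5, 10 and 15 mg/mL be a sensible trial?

Go much wider, because all three could stay dispersed. With PEG-grafted polystyrene, 2–8 kDa PEG appears to need perhaps 40–50 times the mass of 100 kDa PEG, though the factor for silica may differ. From a 300 mg/mL stock, prepare final concentrations of 0, 15, 40, 80 and 150 mg/mL, alongside 100 kDa PEG at 1, 3 and 6 mg/mL. Follow clusters and sediment at 20 °C for up to two weeks. If only the long polymer works, try up to about 300 mg/mL from a stronger stock. Otherwise, use the lowest dose that settles your spheres.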